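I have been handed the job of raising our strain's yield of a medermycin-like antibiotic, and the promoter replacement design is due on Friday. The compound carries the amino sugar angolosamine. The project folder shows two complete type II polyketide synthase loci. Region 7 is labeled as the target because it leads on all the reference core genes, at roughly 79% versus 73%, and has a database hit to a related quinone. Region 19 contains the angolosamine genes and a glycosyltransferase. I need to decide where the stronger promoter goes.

I should aim at region 19, on the working hypothesis that it makes the entire antibiotic. It has both the backbone machinery and the distinctive sugar genes, leaving no missing job for region 7. Moderate core similarity mainly traces descent, so a producer can rank lower throughout and lack the related quinone hit. Boosting region 7 might just drain precursors. Experience elsewhere is mixed and the evidence is slim, so before swapping promoters I will knock out region 19's chain length factor, look for loss of product, and confirm rescue by complementation.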